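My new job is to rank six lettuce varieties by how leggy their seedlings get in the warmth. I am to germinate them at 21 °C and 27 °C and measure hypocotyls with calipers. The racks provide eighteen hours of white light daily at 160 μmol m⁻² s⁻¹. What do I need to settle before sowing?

I need a response big enough to rank. Bright long days leave Arabidopsis warmed from germination with hardly any, and lettuce might behave similarly. I'll first try one variety at both temperatures, at 160 and at 10, noting lengths and percent increases.

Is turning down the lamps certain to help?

No. It works for Columbia Arabidopsis in continuous light, but neither lettuce nor a daily dark period is covered by that. I'll keep 160 if the response is strong, take 10 if only that works, and retest in 8-hour days if both are weak.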